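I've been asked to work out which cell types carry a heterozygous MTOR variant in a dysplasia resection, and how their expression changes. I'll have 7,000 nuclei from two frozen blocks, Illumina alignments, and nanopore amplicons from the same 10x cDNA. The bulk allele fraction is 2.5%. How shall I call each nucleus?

Nearly everything I classify will be negative, so even infrequent errors could rival the true positives. I remember that pooled single cells can be overcalled as pairs, possibly because traces of a second sample tag get counted.

For me, nineteen nuclei in twenty are opportunities for a false mutant, and I could blame the wrong lineage. Barcode matching plus consensus can far exceed my expected 2.5–5%, perhaps through chimeras or tag errors.

I'll therefore add a strict set, admitting only molecules whose barcode and unique identifier occur together in Illumina MTOR reads. That will establish the carrier types. The looser calls will serve only for comparing expression inside them. Since microglial carriage is disputed, any strict microglial positives get a DNA check before I drop them.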